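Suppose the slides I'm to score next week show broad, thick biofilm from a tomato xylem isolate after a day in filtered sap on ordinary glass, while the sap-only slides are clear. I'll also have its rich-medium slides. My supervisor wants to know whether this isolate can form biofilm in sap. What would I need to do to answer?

Hastily marking this "inconclusive because the glass was bare" would throw away a valid positive. Bare surfaces can hold biofilm down in sap, so sparse staining would send me to try glass coated with carboxymethyl cellulose–dopamine. Here the biofilm would already be abundant, leaving no negative to explain, and the clear blanks would rule out background dye.

I'd measure at least ten fields per condition, subtract the sap-only coverage, and skip coating. My answer would be that the isolate forms biofilm in sap.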